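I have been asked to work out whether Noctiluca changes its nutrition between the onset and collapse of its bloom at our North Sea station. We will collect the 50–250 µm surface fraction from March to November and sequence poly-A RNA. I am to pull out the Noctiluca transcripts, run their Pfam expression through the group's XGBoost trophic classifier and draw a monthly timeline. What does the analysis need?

A species bin holds whatever the reference database assigns to that species, and for North Sea Noctiluca the choice of database changes the trophic call for an entire season. Reads, assembly, cutoff and classifier can all be identical. If I bin once, I could draw a switch, or a flat line, that another reference contradicts.

So the essential job is to make two timelines.

1. I will bin one assembly separately against EukProt and against PhyloDB extended with local species, after confirming that both contain Noctiluca. I will use greater than 90% identity for each, a workable cutoff with no claim to being the best.
2. For each bin and sample, I will keep only the model's selected Pfams, fill absent ones with zeros and apply the scaler from training.
3. I will classify only profiles expressing more than 800 of those Pfams.
4. I will compare calls in every sample where both bins qualify, and take monthly majority calls for each database.
5. I will sum each bin's expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy, and set the calls beside those totals and Noctiluca's known biology.

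That last step matters even where the timelines match, because both could be wrong. A phototrophic call with hardly any photosynthesis transcripts would need flagging. But the totals come from the same assignments as the calls, so I cannot use them to choose a database.

Showing that the cells really change their feeding would take feeding measurements, so my figure will be labelled as a prediction. I may also miss a true switch if one reference is poor, and I accept that. I will report a switch between onset and collapse only if both timelines show it and the pathways fit. Otherwise, I will present both and call the question unresolved.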